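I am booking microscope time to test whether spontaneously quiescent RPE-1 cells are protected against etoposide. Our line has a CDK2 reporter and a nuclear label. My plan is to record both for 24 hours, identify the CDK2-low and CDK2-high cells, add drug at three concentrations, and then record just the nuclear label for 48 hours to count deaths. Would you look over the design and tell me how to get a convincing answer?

Leave the CDK2 channel on after dosing, imaging about every 12 minutes. DNA damage can move many cycling cells into quiescence. If 70% move and survive like the originally quiescent cells, your design would show only 30% of the real survival gap.

Use the cytoplasmic-to-nuclear ratio to sort lineages into three categories: low at dosing, active then low, and always active. For the middle category, look for daughters holding at 0.5 or less from three hours after anaphase, or a decline below 0.6 without division. Calibrate on untreated cells and discount declines immediately preceding death.

Give each category a Kaplan–Meier curve and report its share at every concentration. Cells killed early never get to switch, so confirm the result by classifying survivors at a set time and counting only later deaths.

Also book wells for p21 knockouts and parental cells, each with drug and vehicle. Verify that the knockouts lack quiescence. Greater drug-specific loss would support protection, although p21's other functions prevent proof. Two days of imaging will not establish regrowth.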